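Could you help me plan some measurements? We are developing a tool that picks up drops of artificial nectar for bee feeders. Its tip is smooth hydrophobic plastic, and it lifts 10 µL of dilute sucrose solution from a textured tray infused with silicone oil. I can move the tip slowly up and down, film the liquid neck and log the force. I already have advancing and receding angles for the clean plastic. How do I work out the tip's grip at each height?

Start by finding out what the tray's oil does to your tip. It can spread over the nectar and gather on the plastic as a ridge that pins the contact line. Clean angles could then understate the range by about half, and assuming lubrication would be worse. This picture rests on one glass coating with glycerol–water, so test your materials.

1. Inflate and deflate a nectar drop on the plastic, both clean and after oil has reached it. A larger angle range points to pinning. Check whether oil alone beads or forms a continuous film.
2. Dye the tray's oil and look for it on the tip.
3. Follow radius R and angle θ at each end. With pinning, the tray end will do almost all the sliding, while the tip's angle changes steadily without levelling off.
4. Obtain γ from an oil-cloaked pendant drop.
5. Use each frame's tip measurements in F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂), with signed principal curvature radii R₁ and R₂. Negative values mean attraction. Check the result against your logged force.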